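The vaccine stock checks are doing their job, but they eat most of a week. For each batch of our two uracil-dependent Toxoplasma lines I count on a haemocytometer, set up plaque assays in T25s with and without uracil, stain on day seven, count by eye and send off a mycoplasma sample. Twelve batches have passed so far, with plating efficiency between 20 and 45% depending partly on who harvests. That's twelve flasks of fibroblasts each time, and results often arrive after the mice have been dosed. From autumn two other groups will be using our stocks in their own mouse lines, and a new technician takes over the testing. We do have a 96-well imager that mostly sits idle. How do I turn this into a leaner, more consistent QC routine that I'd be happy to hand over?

I'd test frozen lots instead of every batch. Make master and working banks, release each lot on genotype PCR, mycoplasma and no growth without uracil, and allow about five passages after thawing. Results then precede dosing.

Keep the no-uracil test in heavily inoculated T25s with dialysed serum and a plus-uracil control, since small wells miss rare growers. Move plating efficiency to the imager, using replicate dilutions read at day four or five, after comparing three batches against flasks. On dosing days, just count and plate to record the viable dose.

Lines that pass can still multiply slowly in immunodeficient mice, probably on host uracil. Compare both lines once, washed, at zero and 0.25 to 512 µM uracil, counting parasites per vacuole at 32 hours. No safe cutoff is established, but prefer the line needing more for such mice.

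Standardise harvest stage, syringe passes and time to injection, and have the technician match you on three harvests. Give both groups a one-page lot certificate, and ask them to pilot each parasite line and dose in each new mouse line for at least four weeks, because tolerance varies and deaths can come late.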